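A procedure applied to every living sample can shift them all, leaving no untreated baseline. Electrical pacing, for example, makes cultured heart cells beat at one rate for comparison. Yet it can hide genetic differences in beat duration, probably by triggering each beat before differences in starting voltage develop. More paced recordings would only repeat that bias.

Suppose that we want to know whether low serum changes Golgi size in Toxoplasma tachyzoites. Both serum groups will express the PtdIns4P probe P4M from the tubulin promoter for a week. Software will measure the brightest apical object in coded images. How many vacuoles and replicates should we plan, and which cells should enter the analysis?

Before counting, note that both groups carry a tight binder of a lipid that they need for secretion.

| Part | Heart cells | Parasites |
|---|---|---|
| Universal tool | Pacing | Abundant P4M |
| What it touches | Membrane voltage | PtdIns4P |
| Possible error | Difference hidden | Structure created |

The last entry is a fact about Toxoplasma that pacing couldn't predict. After a week, expect most vacuoles to show clusters of undersized vesicles containing dense granule cargo, probably through lipid sequestration, despite normal growth. The software would record these as Golgi, and replication would make the wrong measurement more precise.

Spend the first replicates on validation. Change to the weaker probe GOLPH3 and include probe-free parasites at each serum level. Score the granule protein GRA3 as dispersed, clustered or absent in at least 50 vacuoles per group, in each of three replicates. Admit only fluorescence bins that match the probe-free pattern, confirm the object with the trans-Golgi marker TgSORTLR, and use the variation among those replicates to size the main experiment.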